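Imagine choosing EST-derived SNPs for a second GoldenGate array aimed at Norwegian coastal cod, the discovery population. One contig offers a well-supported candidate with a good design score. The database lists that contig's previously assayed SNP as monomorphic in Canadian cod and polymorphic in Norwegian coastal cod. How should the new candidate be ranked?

A working assay reads monomorphic when the sampled fish carry only one allele. When that happens in the discovery or nearby populations, the contig's next candidate yields a marker about a third of the time, compared with half for untried or failed contigs. But allele frequencies vary geographically, so a real SNP can be fixed far away. This contig's earlier SNP varies in the Norwegian target population, meaning that its prediction was correct. The Canadian result therefore carries no penalty. Rank the new candidate normally, by read support and design score.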